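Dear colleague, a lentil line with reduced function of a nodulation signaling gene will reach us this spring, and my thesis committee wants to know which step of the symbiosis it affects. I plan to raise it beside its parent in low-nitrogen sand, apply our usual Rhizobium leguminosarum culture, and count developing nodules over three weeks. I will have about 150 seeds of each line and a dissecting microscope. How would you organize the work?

Divide your seed between two bacterial strains, because the step that looks impaired can depend on the partner.

That happens in Medicago truncatula. Its partial-function mutant nsp2-3 begins nodulating days late with Sinorhizobium meliloti 1021, yet has no visible early lag with S. medicae WSM419, although infection and nodule maturation remain faulty. The wild type keeps the same schedule with both, so normal controls reveal nothing about the problem. Whether lentil behaves this way is unsettled, but if it does, your thesis could describe one partnership as though it described the gene.

Here is the plan I would follow.

1. Obtain a second strain that fixes nitrogen well with the parent. If none is known, grow the parent with several candidates under low nitrogen, and first try the one giving the greatest shoot dry weight.
2. Set up four groups, with each line receiving each strain separately. This takes twice the plants of your present design. Inoculate five-day-old seedlings at an optical density of 0.1 at 600 nm.
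3. On days 4 and 10 after inoculation, examine the roots under the microscope. Record the stage reached, and count nodules and their precursors, called primordia.
4. Compare mutant with parent within each strain. If the gap differs between strains, give both results and call the phenotype strain-dependent. If it agrees, report that early phenotype for the two strains you used.
5. Continue to day 18 or later, noting nodule shape and color. This separates a slow start from a block and exposes defects in maturation.

To tell the committee that the mutation itself is responsible, you will also need rescue with a working gene, co-inheritance of mutation and defect, or a second allele. For now, request the second strain and allocate your seed to four groups.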